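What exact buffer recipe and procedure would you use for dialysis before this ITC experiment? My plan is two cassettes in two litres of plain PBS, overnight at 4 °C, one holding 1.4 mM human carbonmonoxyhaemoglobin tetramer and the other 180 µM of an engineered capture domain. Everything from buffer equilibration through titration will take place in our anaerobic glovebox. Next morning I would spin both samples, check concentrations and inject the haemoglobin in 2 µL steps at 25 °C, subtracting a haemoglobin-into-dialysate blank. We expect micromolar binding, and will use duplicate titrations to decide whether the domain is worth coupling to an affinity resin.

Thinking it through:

Your haemoglobin is about 90 mg/mL, so I first wonder what it could do to the bath and the other cassette overnight. It can release carbon monoxide, but binding is so tight that very little needs to dissociate to equilibrate with two litres, and there is no oxygen to replace it. The glovebox also largely removes autoxidation, which could otherwise produce peroxide and ferric haem that escapes more readily. I see little reason to separate the cassettes.

Could that much protein hold its own pH apart from the bath? Haemoglobin is a substantial buffer, but it carries little net charge at pH 7.4, and physiological salt keeps the Donnan imbalance small. It may draw in some water, which your morning concentration check covers. Some tetramers will split into dimers on injection, but the first 2 µL into a roughly 200 µL cell already gives about 14 µM, where tetramers predominate. Your blank should account for most of that heat.

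With that cell size, a full syringe delivers about 1.6 tetramers per domain. That comfortably passes equivalence for two sites per tetramer and still passes it for one, so I'm fairly confident it will support your resin decision.

For two litres, dissolve 16.0 g NaCl, 0.40 g KCl, 2.84 g anhydrous Na₂HPO₄ and 0.49 g KH₂PO₄, adjust to pH 7.4 at room temperature and make up to volume. This gives 137, 2.7, 10 and 1.8 mM respectively. Deoxygenate it, equilibrate it in the box and chill it. Wet both cassettes, using a cutoff well below the domain's mass, such as 3.5 kDa, then load them and stir gently overnight at 4 °C in the covered bath. Next morning, save dialysate for dilutions, rinses and the blank, bring everything to 25 °C, spin for ten minutes at about 15,000 g and measure concentrations.

Go ahead with plain PBS and the duplicate titrations as planned.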